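In two-choice motion discrimination with a short, practised deadline, estimated accuracy can fall to roughly chance at the deadline while misses stay rare, even when they carry no explicit penalty. Easier and harder conditions converge there. Treating the window as simple truncation, with accuracy flattening above chance, then overpredicts late accuracy. The endpoint is partly extrapolated from sparse late responses.

When misses in this task are heavily penalized, people demand progressively less evidence as time passes. The same may happen without a penalty, or people may keep a fixed criterion and guess when time feels nearly up. Either way, responses that need no net evidence are at chance whatever the difficulty, and rare omissions don't show that a window left behaviour unchanged.

The pattern occurs in adults with practised deadlines of about 1.5 s and difficulty set for 70–85% correct. It shouldn't be assumed for unfamiliar or very different deadlines, or for near-ceiling stimuli.

Results differ between labs, so check your own data. In similar tasks, count omissions and plot accuracy against response time (RT), with confidence intervals.

If your conclusions depend on late accuracy or decision-model parameters, proceed as follows.

1. Estimate deadline accuracy. One workable recipe fits each participant's single-trial accuracy with a piecewise logistic curve, constraining the first slope to ≥0 and searching breakpoints in 10 ms steps up to 1 s. This assumes gradual change. Read the endpoint alongside the late slope and omission rate.
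2. Check for an extrapolation artefact. See whether the same regression falsely reaches chance on simulated fixed-bound data.
3. Fit a fixed-bound model and one adding the same rising urgency signal to both accumulators, allowing drift variability in both models. Under heavily penalized deadlines, urgency fits better and reproduces the steep decline and rare omissions, although that advantage isn't established without penalties. It costs extra parameters and cannot be distinguished from collapsing bounds by fit. A workable approach is to estimate the signal's offset, shape and scale freely.
4. Judge the models on predicted omissions and late accuracy as well as BIC.

Simple truncation is right for a cutoff applied only during analysis, because participants cannot adapt to it. Without time pressure, there is no reason to force accuracy to chance at a set time. Ordinary accuracy and RT summaries remain valid for the window used.

Keep the fixed-bound model if it matches omissions and late accuracy and its BIC is comparable. If you find fewer omissions or a steeper fall, compare urgency with timed guessing, and add deadline-free blocks to see whether the window is responsible. If late trials are too few to tell, leave the endpoint unclaimed and keep only conclusions that hold under both fixed bounds and urgency.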